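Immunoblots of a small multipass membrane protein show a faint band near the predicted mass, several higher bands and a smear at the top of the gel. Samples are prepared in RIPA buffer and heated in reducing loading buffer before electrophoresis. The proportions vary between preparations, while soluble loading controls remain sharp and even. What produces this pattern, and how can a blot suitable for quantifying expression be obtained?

The likeliest cause is aggregation during heating. Hydrophobic helices stick together in hot SDS, producing a ladder and smear at the monomer's expense while soluble controls run normally.

Split one fresh lysate and compare 30 minutes at room temperature, 30 minutes at 37 °C, 10 minutes at 70 °C and 5 minutes at 95 °C, all in a final 2% SDS and 50 to 100 mM fresh DTT. A stronger monomer and weaker smear in the cooler samples confirms it. Include knockout or untransfected cells to identify nonspecific bands. Previously boiled samples rarely recover, and nuclease will reduce the viscosity of unheated ones.

If a ladder persists, suspect incomplete dissociation or disulfides. Try loading less, adding 4 to 8 M urea without heating, or including 10 to 20 mM N-ethylmaleimide at lysis. A broad band that drops after PNGase F indicates glycosylation. Check the RIPA pellet too, and lyse directly in SDS if much of the protein is there.

For quantification, process all samples identically from single-use aliquots, establish the linear range with a dilution series and normalise to total protein staining. Use 0.2 µm PVDF to retain the small monomer. If specific oligomers remain, sum them with the monomer and treat the result as approximate, since they transfer differently.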